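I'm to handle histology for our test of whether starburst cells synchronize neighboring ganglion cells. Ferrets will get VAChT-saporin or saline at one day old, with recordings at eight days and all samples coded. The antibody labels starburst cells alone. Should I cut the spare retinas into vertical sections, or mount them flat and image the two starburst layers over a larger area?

Counting bias is the familiar worry, and the coding takes care of it. What matters more is whether I let the intended target decide where I look. A label shows where an antibody sticks after fixation, but a toxin acts on living cells, whose susceptibility may follow a different map.

Imaging just the starburst layers would give precise numbers while omitting horizontal cells. In neonatal ferrets those can be hit as hard as the target, even with most ganglion cells surviving. Nobody knows why, or what that does to firing. I'd risk presenting altered synchrony as the result of a selective lesion.

So I'll cut sections, at eight days and matched eccentricity. ChAT will cover starburst cells, Brn3a ganglion cells, and calretinin the horizontal cells along the inner nuclear layer's outer border. Each class gets its own density and percent loss, with calbindin to corroborate missing horizontal cells. If their loss is substantial, I'll report what the treatment does to synchrony and state that we haven't isolated the starburst contribution.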